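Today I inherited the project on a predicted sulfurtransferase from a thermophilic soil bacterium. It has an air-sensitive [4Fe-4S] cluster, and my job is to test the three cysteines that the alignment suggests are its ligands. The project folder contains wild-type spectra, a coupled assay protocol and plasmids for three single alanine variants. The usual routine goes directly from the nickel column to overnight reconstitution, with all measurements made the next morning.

These spectra arise in two stages. Protein coming off the column carries whatever cluster the cells installed and air spared. Overnight, it sits without oxygen in excess iron and sulfide, which can probably fill even a damaged site. The morning spectrum therefore tells me what the protein can bind under generous conditions.

That means a real ligand variant could come off the column about half loaded, look normal by morning, and run at around two-thirds of the wild-type rate. Following the routine, I might dismiss that cysteine. I need an earlier measurement and more substitutions.

First, I will add the three doubles and the triple to the plasmid set, treating the triple as my likely cluster-free reference.

Second, I will give every preparation the same time in air and scan it straight after purification. My occupancy estimate is (A410/A280 of variant)/(A410/A280 of wild type).

Third, I will reconstitute them all alike, desalt, and scan at one concentration, plotting both stages side by side. The triple goes through this too, to reveal nonspecific absorbance.

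Fourth, I will assay equal amounts and plot rates on one axis, with replication adequate for a 30% difference. Coupled assays can compress differences, so I will titrate enzyme and time. I will load extra variant only if the pilot signal is faint.

Fifth, I will replace any nearby spare cysteine, alone and with the adjacent ligand, looking for a steep further drop that suggests substitution.

Last, I will check that the doubles and triple fold, and arrange EPR and iron and sulfide analysis to identify the cluster.

A decline from singles through doubles to the triple would persuade me. My singles might simply be dead, as in many enzymes, since the evidence for tolerance is narrow. If they are active, I still cannot claim that they work in cells.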